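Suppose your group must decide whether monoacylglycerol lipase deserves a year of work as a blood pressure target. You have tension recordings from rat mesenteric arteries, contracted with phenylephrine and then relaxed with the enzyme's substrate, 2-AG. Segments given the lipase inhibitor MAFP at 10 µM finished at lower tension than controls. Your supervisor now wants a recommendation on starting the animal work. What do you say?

First, test MAFP alone against vehicle in contracted segments, for as long as a curve takes. Above 30 nM it reportedly relaxes these arteries itself, although that boundary is thinly documented. Your promising result could therefore be lost tone, and extra phenylephrine would only hide it.

Then repeat the curves after 40 minutes with 30 nM MAFP and, separately, the more selective JZL184 at 300 nM, going lower if either reduces tension. Both bind covalently, so small amounts work given time. Recommend proceeding only if both enhance 2-AG relaxation while leaving tone intact.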